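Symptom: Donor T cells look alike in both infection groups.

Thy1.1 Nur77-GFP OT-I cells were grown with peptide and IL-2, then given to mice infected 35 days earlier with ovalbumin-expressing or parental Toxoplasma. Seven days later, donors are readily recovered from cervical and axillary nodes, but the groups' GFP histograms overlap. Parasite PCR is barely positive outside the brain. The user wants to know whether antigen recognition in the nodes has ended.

Most people first adjust the GFP gate, then conclude that the antigen has gone. Overlapping GFP cannot support that conclusion, because expanded cells may look identical at day seven despite a several-fold difference in the share that divided extensively. The cause is unknown, and the problem may not extend to other models or harvest times.

Remedy: Repeat the transfer into both time-matched groups, staining with CellTrace Violet after expansion. At day seven, gate on Thy1.1 and count donors as fully diluted if they are as dim as unstained host CD8 cells. Express these as a percentage of all donors. For each node type, subtract the parental mean from the ovalbumin mean, which accounts for bystander and culture-driven division. Call stimulation antigen-dependent if the excess holds across repeats, with experiment as a block. Rely on GFP only if it also distinguishes the infections.

Verification: Expect fully diluted donors to build up in the brain only when ovalbumin is present. Positive axillary nodes do not mean the assay failed. Antigen may outlast detectable parasite DNA, and divided cells travel, so distant nodes cannot serve as negatives.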